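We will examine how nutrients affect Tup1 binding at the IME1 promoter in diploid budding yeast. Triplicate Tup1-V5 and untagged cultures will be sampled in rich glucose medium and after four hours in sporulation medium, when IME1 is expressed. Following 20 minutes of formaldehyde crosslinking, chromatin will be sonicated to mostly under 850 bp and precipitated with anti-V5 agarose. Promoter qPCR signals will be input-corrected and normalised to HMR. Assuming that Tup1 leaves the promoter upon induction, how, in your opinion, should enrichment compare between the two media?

The choice of HMR as reference stands out, since Tup1 has been detected near silent mating loci. Any binding there would enlarge the denominator and shrink the enrichment values. To erase the difference between media, however, HMR occupancy would have to fall about as steeply as IME1 occupancy. HMR stays silenced by Sir proteins in both media, so there is little reason to expect that, and a steady contribution cancels in the comparison. The untagged cultures also show where background lies.

The normalisation is reasonable. Tup1-V5 enrichment at the IME1 promoter should be high in rich glucose medium and fall markedly towards the untagged level after four hours in sporulation medium.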